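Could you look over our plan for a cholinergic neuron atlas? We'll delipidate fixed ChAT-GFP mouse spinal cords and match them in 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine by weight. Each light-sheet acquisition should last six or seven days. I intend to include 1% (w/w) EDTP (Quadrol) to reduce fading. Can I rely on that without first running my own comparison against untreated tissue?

Yes. GFP in mouse cord cleared this way fades less with EDTP and looks stable for about a week, whereas plain solution leaves the last segments dimmer. A preliminary fading comparison is only needed for a different fluorophore, tissue or recipe.

Keep the laser exposure modest, as bleaching is slowed but continues. During setup, confirm tissue size and refractive index in the finished medium, since your atlas coordinates depend on them. Put 1% EDTP in the matching solution, make your 2% agarose from that same batch, and start the atlas.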